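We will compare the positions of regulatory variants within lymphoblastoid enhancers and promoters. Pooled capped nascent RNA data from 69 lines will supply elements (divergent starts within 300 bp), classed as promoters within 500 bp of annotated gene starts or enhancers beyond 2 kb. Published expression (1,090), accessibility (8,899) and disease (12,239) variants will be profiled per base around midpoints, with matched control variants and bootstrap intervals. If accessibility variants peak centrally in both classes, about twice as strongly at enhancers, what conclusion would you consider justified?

I first wonder whether the preparation could manufacture a central peak. The reagents aren't specified, but in a typical capped run-on protocol, nuclear isolation and detergent disturb chromatin, biotin nucleotides stall polymerase, streptavidin beads and cleanups favour some fragments, and cap-processing enzymes and ligases have efficiency biases. These mainly change which starts are recovered and how strongly, with little effect on their coordinates. Pooling 69 lines also softens allele-specific losses. Since the RNA only supplies landmarks and the variants come from separate measurements, I see no credible route from these steps to a twofold central difference.

Next I consider selection. Requiring divergent transcription picks active enhancers and misses weak or silent ones. However, promoters pass through the same rule, with the same 300 bp limit, and the classes are separated afterwards by distance from genes. To create the contrast, that shared rule would have to centre or select the classes very differently. Comparing elements of similar start spacing and read depth would show any contribution, but I expect selection mainly to limit which enhancers the conclusion covers.

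Finally, accessibility variants are usually discovered in or near open chromatin, so some central concentration is expected. That applies to both classes and doesn't itself explain their difference, while matched controls account for background variant density. The location also makes physical sense, because the region between divergent starts is nucleosome-depleted and bound by transcription factors.

Provided the bootstrap interval supports the contrast, I would conclude that accessibility variants concentrate between the divergent starts in both classes, with about twice the enrichment at transcribed lymphoblastoid enhancers. This fits a shared architecture in which central factor binding governs accessibility, with promoters perhaps better buffered against single substitutions. It doesn't show that individual enhancer variants have twice the effect, or that expression and disease variants follow the same pattern.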